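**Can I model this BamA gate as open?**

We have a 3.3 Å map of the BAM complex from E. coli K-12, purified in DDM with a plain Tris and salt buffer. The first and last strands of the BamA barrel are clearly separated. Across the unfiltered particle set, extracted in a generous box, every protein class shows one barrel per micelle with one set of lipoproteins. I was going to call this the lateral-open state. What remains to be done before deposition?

Your reading is reasonable, and routine validation is all that remains.

An open gate can mislead when extracted barrels pair through their edge strands, as mitochondrial SAM can in detergent. That calls for a fresh preparation with 200 mM arginine from extraction through affinity elution. But you see one barrel per micelle even before selecting particles. There is no second copy to prop the gate open, so you have no pairing to suppress.

Start by fitting both lateral-open and lateral-closed BAM models into the map. Rebuild the better fit, concentrating on strands 1 and 16, and refine it. Check that both half-maps support the separation and that local resolution justifies the strand register. Leave out residues that lack density. Then run 3D classification to see whether a closed population is also present, and complete the usual geometry and map-to-model checks.

Deposit it as the lateral-open conformation in DDM. That is a recognized state of BAM, although your map alone cannot say how often it occurs in cells.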